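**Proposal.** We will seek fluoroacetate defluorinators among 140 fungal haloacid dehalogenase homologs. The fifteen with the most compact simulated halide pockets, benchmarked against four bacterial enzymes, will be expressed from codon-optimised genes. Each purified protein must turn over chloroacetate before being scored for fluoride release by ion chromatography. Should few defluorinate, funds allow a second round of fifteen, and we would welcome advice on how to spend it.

**Review.** Misfolding is the obvious fear with fungal proteins in a foreign host, but the chloroacetate requirement ensures that every scored enzyme works. The weaker point is that admission to the experiment depends on one geometric trait, vouched for by very few reference proteins. Differences within so small a set are easily accidental, and a reading taken at the catalytic centre can miss what the rest of the chain contributes.

A poor first round would therefore say little about the other 125. It could be mistaken for evidence that fungi lack the activity, or prompt longer simulations that select no better.

Among characterised haloacid dehalogenases, pocket compactness doesn't discriminate defluorination. Moving to a promising clade won't rescue the search, since the two types are intermingled, and matching active-site residues is insufficient too. Specificity rests partly on outlying residues, notably near the C-terminus.

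For round two, pool your fifteen results with published positives and confirmed negatives, align them with the remaining candidates without trimming the ends, and fit a 1,000-tree random forest. Rank by full-length probability, using a model of the last 41 aligned positions only as a cross-check. Support for this classifier is still thin, and transfer to your fungi can't be assumed, so withhold entire clusters and compare it with a nearest-homolog baseline. If both fail, sample for diversity. If it performs, choose about twelve dissimilar high scorers and three lower ones. I would select round one this way as well.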